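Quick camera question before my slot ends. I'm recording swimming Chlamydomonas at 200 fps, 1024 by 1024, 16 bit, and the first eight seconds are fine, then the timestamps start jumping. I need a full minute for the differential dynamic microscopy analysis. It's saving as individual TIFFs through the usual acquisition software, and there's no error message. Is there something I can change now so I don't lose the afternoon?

Crop to 512 by 512 and switch from individual TIFFs to a single stack or raw stream on a local SSD. You're producing about 420 MB/s, so most likely the memory buffer fills after eight seconds and frames drop because saving can't keep up. Cropping cuts that to 105 MB/s, or 6.3 GB per minute.

If you have 8 GB of RAM free, the surest fix is to enlarge the sequence buffer, record all 12,000 cropped frames to memory and save afterwards. Otherwise, switch to 8 bit to halve the load again, which is usually fine for DDM with a bright, unsaturated image. If you need the whole field for low q, use 2 by 2 binning instead of cropping, and update the pixel size in your analysis.

Keep 200 fps if you want to resolve the roughly 50 Hz flagellar beat. Run one test minute and check that the intervals stay at 5 ms.

If it still stutters, record ten six-second bursts, letting each finish saving. Calculate the image structure function for each and average them without joining the movies. That usually covers the lag times needed for swimming speeds.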